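Dear colleague,

When yeast living on two overlapping halves of an essential gene look healthy after a night in rich medium, it is easy to call the split harmless. Yet they may be making full-length protein again. Recombination probably rebuilds the gene in a few cells, whose descendants outrun the rest.

A heat-sensitive yeast mutant can also seem cured by a second deletion when it has really recovered its unstable protein, possibly through a compensating mutation. Independent isolates can agree on this false rescue, since each faces the same pressure.

In each, routine culturing appears to reward escape from a handicap. That brings me to your plan.

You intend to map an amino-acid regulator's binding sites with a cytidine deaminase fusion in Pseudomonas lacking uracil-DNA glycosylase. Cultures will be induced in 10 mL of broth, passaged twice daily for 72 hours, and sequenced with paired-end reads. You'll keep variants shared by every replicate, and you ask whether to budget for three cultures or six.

Each culture will undergo three days of selection before you see it. Cells with costly edits resemble the struggling yeast, and those with few edits resemble the revertants, except that they needn't repair anything to win. Real sites could slip below detection. As with the false rescue, replicates would share the bias, and demanding agreement among six would discard still more sites. Selecting for plasmid markers helps the split-gene strain, but your lightly edited cells carry the marker too.

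Settle the harvest time first. Editing can be highest around 24 hours and then diminish across promoters despite continued induction, probably because edited cells are outcompeted. Your regulator's optimum needs measuring. Induce at an OD600 of about 1.0, dilute fivefold into fresh inducer every 12 hours, and keep a pellet at each transfer. Sanger-sequence several strong and weak known targets, scoring each one's most edited base. Then budget for three independent cultures from the peak, plus controls, at about 100-fold coverage.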